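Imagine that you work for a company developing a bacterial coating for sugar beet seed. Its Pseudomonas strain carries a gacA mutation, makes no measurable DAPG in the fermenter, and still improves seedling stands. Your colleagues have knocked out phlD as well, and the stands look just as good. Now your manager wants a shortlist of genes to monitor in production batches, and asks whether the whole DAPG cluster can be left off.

First knock out phlA in that production strain, and sow seed coated with it beside the other two treatments. Why? PhlD only supplies phloroglucinol. If the soil supplies it instead, the remaining enzymes may still finish DAPG, even with the regulator gone. So you could stop monitoring the very genes your coating needs.

Next, give all three strains noninhibitory phloroglucinol or solvent, and measure DAPG and inhibition. If only the phlA knockout gives poorer stands, and it alone cannot use the supplement, keep the cluster on your list. Your coating probably depends on outside precursor.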